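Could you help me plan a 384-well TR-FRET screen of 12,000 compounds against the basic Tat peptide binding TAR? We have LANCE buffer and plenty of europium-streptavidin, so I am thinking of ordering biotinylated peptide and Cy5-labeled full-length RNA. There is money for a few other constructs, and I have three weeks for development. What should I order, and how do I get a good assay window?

Change the order before you place it. Biotinylated peptide with europium-streptavidin is very bright, but it signals strongly even when TAR lacks its binding bulge, and competitor in thousands-fold excess suppresses it poorly. Moving biotin to the RNA still leaves bulge-independent signal. Full-length TAR also stays bright without its bulge. You could have an impressive window and miss real inhibitors.

1. Order the Tat binding motif with a few native flanking residues and an N-terminal FLAG tag, europium anti-FLAG, and the 31-nucleotide 5′-Cy5 hairpin with two stabilizing substitutions. Expect only about five to ten times background.

2. Include identically labeled binding-site mutants of both partners, plus unlabeled wild-type and mutant competitors.

3. Spend your first plate on specificity. Divide emission at 665 nm by emission at 615 nm, and compare with no-peptide wells. Swapping in either labeled mutant should take the ratio well toward background, although the bulge-deleted hairpin will retain some signal.

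4. On that plate, add excess unlabeled competitors to the wild-type pair. Wild-type peptide at tenfold excess should remove around 70% of the signal. Mutants should not compete.

5. Once those checks pass, cross-titrate peptide and RNA, then titrate antibody separately. In your buffer, expect near saturation at 50 nM of each partner and a peak at 2.5 nM antibody. More antibody lowers the signal.

6. Incubate for 30 minutes with compounds, followed by 30 minutes with antibody.

7. Calculate Z′ = 1 − 3(SD₁ + SD₂)/|mean₁ − mean₂| from untreated and competitor-treated wells. Leaving out peptide cannot show that the signal is displaceable.

8. Confirm hits by gel shift and in cells, with Tat-independent and viability controls.

Let steps 3 and 4 decide whether you proceed. If either fails, change the detection system or RNA construct and retest. If both pass, take the dimmer assay forward to your library.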